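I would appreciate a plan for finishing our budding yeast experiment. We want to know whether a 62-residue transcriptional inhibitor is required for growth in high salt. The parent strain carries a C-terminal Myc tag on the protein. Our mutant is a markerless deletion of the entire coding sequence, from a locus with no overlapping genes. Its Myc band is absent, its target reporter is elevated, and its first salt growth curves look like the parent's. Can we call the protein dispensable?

Most people would confirm the genotype, repeat the growth comparison and take the answer at face value. That is the right approach here.

Extra work is needed when a premature stop leaves a short peptide. Such a peptide escapes a blot for a C-terminal tag and may stay active even though a tagged copy is inactive, so the untagged allele must be compared with one that makes nothing. You removed the entire coding sequence. No fragment can be made, and your strain already is the null.

1. Confirm the deletion by sequencing across the junction. Use PCR with internal primers to check that no copy survives elsewhere, with the parent as a positive control.
2. Take several independent deletion isolates, so that a stray mutation in one cannot decide the result. Include the parent and an untagged wild type as references.
3. Start matched precultures at the same density in ordinary and high-salt medium. Include a known salt-sensitive strain to show that the treatment works, and repeat on separate days.
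4. Measure lag, growth rate and final density. Decide beforehand how large a defect would matter, and estimate each difference from wild type with a confidence interval, counting independent cultures as replicates.
5. Repeat the normalized reporter measurement alongside. An elevated signal fits loss of the inhibitor and is entirely compatible with normal growth.
6. If a reproducible growth defect emerges, restore the gene and check for rescue. If the intervals exclude a meaningful defect, accept the result.

In that last case, write: "Deleting the complete coding sequence caused no detectable growth defect, so the protein is dispensable under the salt conditions tested." State the medium, temperature and salt concentration. You do not need fragment constructs or an additional stop allele.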